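Why would anyone discard DNA that works? I've been reading that soil-kit extracts of phenolic-rich roots can have awful absorbance purity ratios and still amplify fungal targets. Contaminants that absorb ultraviolet light needn't stop polymerase. The broader point is that a screen demanding the look of a textbook success loses successes that look different.

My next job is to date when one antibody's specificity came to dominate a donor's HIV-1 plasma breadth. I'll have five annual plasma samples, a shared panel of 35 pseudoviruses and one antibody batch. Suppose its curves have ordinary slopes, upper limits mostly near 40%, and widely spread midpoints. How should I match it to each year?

I need a profile of positives, and a conventional gate would strip out the unconventional ones. IC50 would be my purity ratio, and partly inhibited viruses my wasted extracts. With most marked resistant, I might decide this specificity never dominated.

It could underlie the breadth even though this antibody seldom reaches 50%. Unlike the ratios, my measurement is relevant, so I can keep it and lower the threshold. I'll fit free plateaus and use absolute IC20 throughout, provided an irrelevant antibody never reaches this provisional line and weak ones remain narrow. Then I'll fix the threshold and compare with each year's ID50 values, looking for when overlapping calls and a strong negative correlation emerge.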